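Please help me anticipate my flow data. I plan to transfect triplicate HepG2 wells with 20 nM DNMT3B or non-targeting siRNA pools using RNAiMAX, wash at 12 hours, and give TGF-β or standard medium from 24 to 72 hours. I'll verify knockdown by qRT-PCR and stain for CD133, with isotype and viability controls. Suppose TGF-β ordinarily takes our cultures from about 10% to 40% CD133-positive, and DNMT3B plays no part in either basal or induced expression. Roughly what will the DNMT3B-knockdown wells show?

Let's start with what the cytometer counts: live cells carrying enough accessible surface CD133 to cross our gate. If DNMT3B contributes nothing to basal or induced expression, removing it leaves that signal unchanged, however good the knockdown looks by qRT-PCR.

We might worry that lipid transfection stresses the cells and blunts their response to TGF-β. To mimic a strong dependence, it would have to remove much of a 30-point rise. RNAiMAX with 20 nM siRNA is ordinarily well tolerated by HepG2, and we wash and allow twelve hours of recovery, so a large effect is unlikely. Our non-targeting wells also receive the same treatment, so any general blunting would appear in both arms.

We should also ask whether TGF-β could create apparent positives through cell death or increased autofluorescence. The viability stain removes sticky dead cells, and isotypes for each treatment reveal background shifts. Any remainder should be small beside a fourfold induction and shared by both siRNA groups.

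So we expect the DNMT3B-knockdown wells to be roughly 10% CD133-positive in standard medium and roughly 40% after 48 hours of TGF-β, matching the non-targeting wells within ordinary scatter. DNMT3B mRNA should be clearly reduced, while the CD133 induction of about 30 percentage points remains intact.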